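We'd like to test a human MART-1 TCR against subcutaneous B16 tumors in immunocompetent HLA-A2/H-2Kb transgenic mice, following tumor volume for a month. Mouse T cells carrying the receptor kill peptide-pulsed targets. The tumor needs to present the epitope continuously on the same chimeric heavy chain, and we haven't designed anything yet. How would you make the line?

Most people would fear rejection of the HLA domains, but your transgenic hosts treat those as self.

The harder matter is that your presenting molecule comes from two species, so recipes worked out within either one may not carry over. You might naturally tether the peptide in a single-chain trimer, choosing mouse β2m to suit the cell and adding the customary Y84A or disulfide trap. On this chimera, either version can give no T-cell response whatever, and nobody knows why. Tumors would keep growing, and a useful receptor would look worthless.

Instead, join the human β2m leader, your epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker, and the membrane-anchored heavy chain with native Y84 and H74L. This has the best support, though the evidence is narrow and the decisive change is unidentified. Before implanting, stain for human β2m and require killing and cytokine release above those seen with a matched irrelevant-epitope trimer.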